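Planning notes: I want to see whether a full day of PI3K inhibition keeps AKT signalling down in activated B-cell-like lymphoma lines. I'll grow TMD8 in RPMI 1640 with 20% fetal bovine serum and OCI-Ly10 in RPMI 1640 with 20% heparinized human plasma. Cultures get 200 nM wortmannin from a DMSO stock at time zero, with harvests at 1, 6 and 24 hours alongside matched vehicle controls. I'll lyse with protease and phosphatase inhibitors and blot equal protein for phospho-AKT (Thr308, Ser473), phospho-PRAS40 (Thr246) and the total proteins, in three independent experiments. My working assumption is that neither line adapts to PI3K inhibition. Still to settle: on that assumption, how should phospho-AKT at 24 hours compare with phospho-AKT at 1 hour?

Wortmannin is very short-lived in culture medium. Its reactive furan ring is attacked by amino acids and other nucleophiles, giving it a half-life of roughly minutes to an hour. Even at the generous end, 200 nM would fall to about 3 nM by 6 hours and to effectively nothing by 24 hours. Both media have this problem.

Could covalent binding keep the pathway off anyway? Enzyme hit at the start stays inactive, so the 1-hour sample should be strongly suppressed. However, PI3K made after the drug has gone will be uninhibited, and these growing cells have most of a day to replace it, with chronic B-cell receptor signalling ready to drive it.

So even without adaptation, phospho-AKT at both sites should be clearly higher at 24 hours than at 1 hour, possibly approaching vehicle levels. Phospho-PRAS40 should follow, and some recovery may be visible at 6 hours. That rebound would say nothing about adaptation, because the cells would never have experienced a full day of inhibition.

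I'll switch to a stable inhibitor, such as pictilisib for class I PI3K or idelalisib for the delta isoform, at a dose that suppresses signalling in each medium. I'll also put 24-hour spent medium onto untreated cells for an hour to confirm that it still inhibits. With exposure maintained, no adaptation would predict similarly low phospho-AKT at 1 and 24 hours.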